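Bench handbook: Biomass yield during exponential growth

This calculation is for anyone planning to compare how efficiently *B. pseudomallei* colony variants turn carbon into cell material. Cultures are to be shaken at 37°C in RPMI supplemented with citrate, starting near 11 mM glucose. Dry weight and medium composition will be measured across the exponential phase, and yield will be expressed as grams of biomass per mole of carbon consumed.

1. Measure gluconate together with glucose at every time point, in every variant. Roughly 30–90% of the starting glucose collects temporarily in the medium as gluconate, even without an annotated glucose dehydrogenase. Treating it as consumed makes yields too low, by a factor that differs between variants.
2. Add the two concentrations in mol/L, and multiply the fall in that sum across your interval by six. Both molecules contain six carbons, so this gives their net carbon contribution.
3. Add the carbon removed as citrate and amino acids, because these also support growth.
4. Divide the dry weight gained, in g/L, by that total. Confirm that the new biomass contains less carbon than was removed, since some is respired.
5. Compare the fall with your assay's scatter. Starvation-induced variants show no clear decrease in the sum during the first five hours, so an early sugar term may be indistinguishable from zero.

Waiting for gluconate to clear would give a whole-batch yield. For the exponential phase, use the denominator from steps 2 and 3.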